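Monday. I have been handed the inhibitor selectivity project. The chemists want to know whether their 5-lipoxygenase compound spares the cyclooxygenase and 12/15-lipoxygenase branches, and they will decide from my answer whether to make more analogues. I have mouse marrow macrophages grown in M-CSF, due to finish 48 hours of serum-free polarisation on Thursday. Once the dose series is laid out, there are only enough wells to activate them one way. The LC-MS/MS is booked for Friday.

I should trigger these cells with 1% v/v sterile-filtered Staphylococcus aureus-conditioned medium for 3 hours. I can only call a branch spared if it was running without the drug. My habit would be A23187 at 2.5 µM for 15 minutes, but in this cell type that may leave minor products undetectable. The conditioned medium should drive COX and all three LOX branches considerably harder.

I'll get one ready-made batch for the whole series. Each well of the six-well plates gets 1.5 mL PBS with 1 mM calcium chloride, then compound or solvent, then 15 µL stimulus, at 37 °C. Unstimulated wells get uninoculated broth. Supernatants go into 3 mL ice-cold methanol with deuterated standards and sit at −20 °C for over 2 hours before I spin, acidify and extract on C18.

The evidence for this choice is thin and labs disagree, so I'll inspect the drug-free wells first, dividing protein-normalised stimulated amounts by broth values for each class. I also need a cell-free blank and a viability reading. If a branch doesn't rise, I'll report it as untested and titrate stimulus dose and time.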